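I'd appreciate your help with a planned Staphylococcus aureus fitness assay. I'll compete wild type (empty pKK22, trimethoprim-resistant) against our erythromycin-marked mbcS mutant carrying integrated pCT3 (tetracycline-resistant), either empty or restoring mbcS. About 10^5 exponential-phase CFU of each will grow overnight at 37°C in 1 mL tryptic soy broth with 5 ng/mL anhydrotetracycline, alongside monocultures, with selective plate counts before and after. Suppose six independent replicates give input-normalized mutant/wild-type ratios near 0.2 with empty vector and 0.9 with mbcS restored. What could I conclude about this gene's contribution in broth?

The competitors carry different vectors and resistance markers, which could affect growth or recovery on selective plates. To explain a ratio of 0.2, these would have to impose a fivefold disadvantage. Yet the complemented mutant carries the same erythromycin marker and pCT3 backbone, meets the same competitor and inducer, and reaches 0.9. Marker costs therefore cannot plausibly explain the 4.5-fold rescue, and input normalization also removes constant plating differences.

A secondary mutation or polar effect is similarly unlikely, since either should persist when mbcS alone is restored. Induced expression may differ from native expression, so the small gap between 0.9 and 1 deserves little interpretation.

The supported conclusion is that mbcS contributes to competitive fitness in tryptic soy broth under these conditions, with its loss causing about a fivefold relative deficit that complementation almost fully reverses. This corresponds to a little over two fewer net doublings out of roughly fourteen, assuming a typical overnight density. Endpoint counts do not separate slower growth from poorer stationary-phase survival. The monocultures will help show whether the defect also occurs alone or emerges mainly in competition, and similar monoculture yields would not contradict the result.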